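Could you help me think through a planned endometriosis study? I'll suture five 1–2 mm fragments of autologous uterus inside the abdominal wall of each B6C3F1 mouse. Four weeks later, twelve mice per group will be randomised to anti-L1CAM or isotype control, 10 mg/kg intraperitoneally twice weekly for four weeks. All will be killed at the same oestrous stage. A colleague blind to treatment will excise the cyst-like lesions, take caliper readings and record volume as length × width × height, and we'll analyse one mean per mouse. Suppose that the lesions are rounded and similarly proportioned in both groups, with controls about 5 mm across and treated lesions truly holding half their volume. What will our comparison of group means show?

The one thing to weigh is that length × width × height gives the volume of a box around each lesion. A rounded, roughly ellipsoidal cyst fills only π/6 of that box, so your recorded volumes will be about 1.9 times too large. That would distort the comparison if treatment changed lesion shape, but with similar shapes the same factor applies to both groups. It cancels in their ratio and scales the means and standard deviations equally, leaving the P value unchanged.

A control lesion 5 mm across will be recorded as about 125 mm³, against a true volume of about 65 mm³. Halving its volume shrinks each dimension by about 21%, to roughly 4 mm, a difference that calipers can readily resolve. Multiply by 0.52 if you want to report ellipsoid volumes.

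Your comparison should show a treated mean about half the control mean, roughly 63 versus 125 mm³ as recorded, with the confidence interval around that 50% reduction depending on variation between mice.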